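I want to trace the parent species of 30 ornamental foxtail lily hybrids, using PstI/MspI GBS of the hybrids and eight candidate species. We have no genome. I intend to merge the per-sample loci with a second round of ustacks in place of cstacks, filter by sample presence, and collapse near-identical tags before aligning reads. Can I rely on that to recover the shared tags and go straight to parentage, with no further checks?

For recovering shared tags, yes. A second ustacks round retains nearly everything cstacks finds, and in a diverse panel of several plant species it can find many times more. Yes to collapsing as well, because near-identical reference tags hide SNPs. What has not been established is how accurately the additional tags genotype, so those need a screen before you name parents.

1. Run ustacks on each plant and extract its consensus sequences, putting the plant's name in every header.
2. Pool them in one FASTQ file with placeholder quality scores.
3. Run ustacks on that file with -m 1 -M 2 -N 4. The mismatch values are a reasonable start for variable material, though others may suit yours better. If any plants are polyploid, adjust them so that alleles join while subgenome copies remain separate.
4. Count the distinct plants behind each merged tag and keep tags present in at least 50%.
5. Run all-against-all blastn and retain one representative of each group with at least 98% identity.
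6. Align each plant's reads to those representatives and call SNPs.

For the screen, take a subset containing your most deeply sequenced plants and your most distant species. Merge it both ways, with matched mismatch and presence settings. Similar shared tag counts mean that either method will serve. If ustacks gives many more and includes nearly all the cstacks tags, search the extras for repeats and examine their heterozygosity. True hybrids are expected to be highly heterozygous, so judge any excess mainly in the candidate species, where a tag that is heterozygous in almost every plant may combine separate loci.

Go ahead with your pipeline, remove the tags that fail this screen, and assign parents from the rest.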